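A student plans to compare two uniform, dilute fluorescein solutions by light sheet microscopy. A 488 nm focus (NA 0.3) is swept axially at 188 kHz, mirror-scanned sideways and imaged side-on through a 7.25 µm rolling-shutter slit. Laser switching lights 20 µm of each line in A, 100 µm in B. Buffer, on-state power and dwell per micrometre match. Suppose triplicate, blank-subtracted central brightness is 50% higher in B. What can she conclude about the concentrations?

She cannot conclude that B is more concentrated. The beam excites fluorescein before and beyond its focus, so the centre also receives light while the focus is elsewhere along the line. At NA 0.3 in water, the cone stays within a 7.25 µm slit for roughly 15 µm on either side of focus, and more distant foci still contribute partially. Lighting 100 µm therefore gives the centre considerably more detected excitation than lighting 20 µm, despite matched power and dwell. This could explain the entire 50%, and B could even be more dilute. Blanks cannot correct it. She should use identical illuminated lengths, or calibrate both settings with one solution.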